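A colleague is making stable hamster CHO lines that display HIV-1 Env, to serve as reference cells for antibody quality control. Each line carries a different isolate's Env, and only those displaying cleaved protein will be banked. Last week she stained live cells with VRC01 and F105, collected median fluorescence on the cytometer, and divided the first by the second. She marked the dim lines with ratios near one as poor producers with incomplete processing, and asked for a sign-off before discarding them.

The dim lines should stay in culture. Both antibodies target the CD4 binding site, where the glycan at position 197 can hold both signals near background even on plentiful, cleaved Env. Her verdicts on production and processing could therefore both be wrong. Known VRC01 sensitivity would not settle it, because neutralization can coexist with marginal staining. The first four steps below matter most.

1. Establish expression with 2G12 and PGT121, which bind elsewhere and largely ignore cleavage. An isolate may lack either epitope.
2. Titrate PGT151 and PGT145, which depend on cleavage, and the non-neutralizers F105, b6 and 39F. Do not substitute PG9, which can bind uncleaved Env just as well.
3. Subtract each stain's fluorescence on Env-negative CHO cells, then divide by the similarly corrected expression signal. Derive thresholds from known cleaved and uncleaved Envs scaled to that same marker.
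4. Retain lines with strong PGT151 and weak non-neutralizer binding, regardless of VRC01. Reject strong non-neutralizer binders as uncleaved or open. Hold expressing lines that bind neither as unresolved. PGT145 adds support, but some cleaved Envs lack its epitope.
5. Test each retained or unresolved Env beside its own cleavage-defective mutant. Unchanged expression with increased non-neutralizer binding shows that the epitopes were present but hidden. The rise may be only about twofold.
6. Immunoprecipitate plasma membrane Env using a cleavage-independent antibody that recognizes the isolate. Look for gp120 with little gp160 next to an uncleaved control. Shedding induced by soluble CD4 is supportive but cannot give the cleaved fraction.

If a cleaved reference line must also bind VRC01 and carries the 197 glycan, try changing that asparagine to aspartate, then verify preserved quaternary antibody binding and low 17b binding.

Her ratio remains useful for lines that stain brightly with VRC01. Its failure is documented only narrowly, within clade B, so the blot should decide what gets banked.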